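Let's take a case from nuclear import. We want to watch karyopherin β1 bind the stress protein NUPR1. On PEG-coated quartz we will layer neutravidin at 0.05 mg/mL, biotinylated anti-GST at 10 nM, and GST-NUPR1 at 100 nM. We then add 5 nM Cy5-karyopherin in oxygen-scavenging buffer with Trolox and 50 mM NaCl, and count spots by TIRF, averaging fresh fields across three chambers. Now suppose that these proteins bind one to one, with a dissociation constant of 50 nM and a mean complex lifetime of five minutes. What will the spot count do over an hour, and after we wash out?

TIRF illuminates only the layer next to the quartz, so we see tethered complexes as spots, while free karyopherin gives a diffuse background. Bleaching could mimic dissociation, but we image fresh fields in protective buffer, so it should barely affect our counts.

At 5 nM, we expect 5/(5 + 50), or about 9%, of accessible NUPR1 to be occupied. Dissociation at 0.2 per minute and association at 0.02 per minute give a relaxation time of about 4.5 minutes. The count therefore rises, levels off by roughly 15 minutes, and stays steady through the hour as molecules exchange. After washout, it halves about every 3.5 minutes, approaching background within 20 minutes.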